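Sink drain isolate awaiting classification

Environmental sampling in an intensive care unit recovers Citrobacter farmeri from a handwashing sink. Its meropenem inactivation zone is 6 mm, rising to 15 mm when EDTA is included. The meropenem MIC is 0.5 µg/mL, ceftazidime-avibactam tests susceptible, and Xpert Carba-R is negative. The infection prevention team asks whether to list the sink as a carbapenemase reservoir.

The telling detail is that a meropenem-susceptible organism destroyed a meropenem disk. Two explanations fit, and they require different responses.

A weak chromosomal serine β-lactamase may suffice at this assay's cell density, roughly 500 times that of broth microdilution. EDTA may then enlarge the zone by suppressing the cells. This is inferred from limited evidence on SED-1 in Citrobacter sedlakii and needs checking in other species.

Alternatively, the isolate has a real metallo-β-lactamase. IMP-27 escapes Xpert Carba-R, and its producers can have low carbapenem MICs and remain susceptible to ceftazidime-avibactam.

Keep control measures in place and distinguish them as follows, using known serine and metallo-enzyme controls.

1. Rerun the inactivation test with imipenem and imipenem-relebactam disks. Protection by relebactam points to a serine enzyme.
2. Remove the influence of growth by incubating a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA. Plate as usual. Compare with the controls instead of applying the 5 mm rule, since this much EDTA probably inhibits the indicator strain.
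3. Sequence the isolate if it remains unresolved, before classifying the sink.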